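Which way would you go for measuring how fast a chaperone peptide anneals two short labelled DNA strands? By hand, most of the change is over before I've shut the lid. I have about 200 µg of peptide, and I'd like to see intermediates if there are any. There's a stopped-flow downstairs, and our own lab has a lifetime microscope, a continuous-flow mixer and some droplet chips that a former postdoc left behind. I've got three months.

I'd use the stopped-flow. Its dead time of a few milliseconds should catch what you're missing, each shot gives a whole time course, and you could have data within a fortnight.

Your peptide should stretch far enough. Assuming a mass of 4 kDa, you have 50 nmol, and a 150 µL shot at 2 µM uses 0.3 nmol. That is about 160 shots, or perhaps 80 after priming losses.

1. Spend the first week practising with DNA alone and finding the lowest peptide concentration that works in a small cuvette. Use low binding tubes and check for scattering, since cationic chaperones can aggregate DNA.
2. Preincubate each strand with peptide in its own syringe, so that you measure annealing rather than peptide binding. Start near 20 nM donor strand with a tenfold excess of its partner after mixing, at fixed temperature and salt.
3. Run five partner concentrations from about 200 nM to 1 µM, averaging four or five shots each. Keep the peptide to nucleotide ratio constant, and budget for the top concentrations first because they cost the most.
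4. Record both donor and acceptor if your labels make a FRET pair. Include a donor strand with unlabelled partner, because the peptide itself can change dye brightness.
5. Plot observed rate against partner concentration. A straight line gives the association rate constant, while a plateau, a lag or a reproducible second phase suggests an intermediate.

Aim to finish this by week six, with a third of the peptide in reserve. If you see signs of an intermediate, take the best conditions to the lifetime microscope, where decays can separate populations that intensity averages together.

For that follow-up, droplets suit milliseconds to seconds and use little sample, but inherited chips may take weeks to get working and the peptide may stick at the oil interface. Low salt can also distort labelled DNA decays in perfluorodecalin/perfluorooctanol droplets, so with a similar oil start at 150 mM NaCl, checking that the decays match the cuvette and the peptide still binds. Choose the continuous-flow mixer only if much of the signal is lost in the stopped-flow dead time even at lower DNA concentrations.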